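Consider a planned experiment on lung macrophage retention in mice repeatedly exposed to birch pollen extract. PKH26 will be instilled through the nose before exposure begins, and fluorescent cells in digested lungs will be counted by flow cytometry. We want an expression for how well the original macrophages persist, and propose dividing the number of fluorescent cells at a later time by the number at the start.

Begin with what the cytometer counts. A gate containing N cells, of which a fraction f exceeds the threshold, contributes N × f positives. Across the main myeloid gates, the total is:

L = N(alveolar)f(alveolar) + N(interstitial)f(interstitial) + N(dendritic)f(dendritic) + N(monocyte)f(monocyte) + N(granulocyte)f(granulocyte).

1. Reading L as macrophages assumes that the last three terms vanish. Negative monocytes and granulocytes dispose of only two. In BALB/c mice on a two-week dust mite protocol, the CD11b-positive dendritic term rises transiently during challenges. Whether it does so with pollen needs checking.

2. A transient term can be negligible at both ends of an experiment, so it must be measured in between. For challenges on days 7–11, days 8 and 12 are reasonable guesses. Three or four mice per group can overlook a small term, and one negative day cannot establish zero.

3. Each N must be defined independently of the dye, so draw all five gates first. Because CD11c, CD11b and MHCII occur on both dendritic cells and interstitial macrophages, use low versus high CD68 as a workable boundary.

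4. Each f depends on background. Set thresholds with pollen-exposed, undyed mice, then compare dyed pollen mice with dyed saline mice on the same day.

5. A positive dendritic term does not reveal its cause. Try narrower gating with CD64 and MerTK, and verify that the macrophage terms hold. Disappearance favors spillover, whereas signal without dye favors autofluorescence.

6. Neither macrophage fraction can be assumed to begin at one or zero. In the mite model, both begin near 0.8 when 75 µl of 13 µM dye precedes exposure by 18 hours, and only the interstitial fraction declines. An early harvest therefore supplies a separate denominator for each compartment: R(t) = f(t)/f(baseline).

7. Either recruitment or dye dilution can lower R, and N also changes over time.

Replace the pooled ratio with R and N × f for each macrophage compartment, leaving dendritic cells out by their markers.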